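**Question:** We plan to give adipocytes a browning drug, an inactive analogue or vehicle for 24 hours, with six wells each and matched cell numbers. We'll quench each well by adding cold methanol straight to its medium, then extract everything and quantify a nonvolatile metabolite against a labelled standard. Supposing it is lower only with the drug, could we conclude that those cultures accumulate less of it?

**Best answer:** Yes. Your design resembles those that judge output from what remains in one compartment, where faster departure can pass for a shortage. In washed adipocytes, a metabolite can fall, possibly through export, and still mimic the drug when added. That is why decreases normally need checking against raw medium data.

But that error needs somewhere unsampled for the molecule to go. You extract cells and medium together, so crossing the membrane cannot change your total. Compare the three groups by ANOVA and Tukey's test as usual, and report a drug-specific reduction in net accumulation. You need no separate medium run.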